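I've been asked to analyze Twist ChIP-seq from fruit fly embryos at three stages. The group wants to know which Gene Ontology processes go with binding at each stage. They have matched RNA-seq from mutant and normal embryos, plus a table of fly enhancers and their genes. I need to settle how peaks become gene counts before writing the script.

My first instinct is to keep only the distal peaks that appear in the table. But with human cell line transcription factors and Poly-Enrich, that gives no significant advantage over taking the nearest gene. The advantage appears only when unlinked peaks fall back to their nearest gene, and padding enhancers to 1 kb on top of that hurts much more often than it helps.

So my candidate rule is to leave the enhancer coordinates alone, use links where they exist, and send all other peaks, promoters included, to the closest start site.

I can't assume the benefit transfers to a compact fly genome. The RNA-seq lets me find out. For each stage I'll run links only, links with the fallback, links with the fallback genes shuffled, and plain nearest gene. I'll score each against the terms enriched among differentially expressed genes.

If shuffling does equally well, I'll distrust the extra terms, since peak numbers alone might produce them. If links alone do equally well, I can drop the unlinked peaks. If the real fallback wins, it goes in the script.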